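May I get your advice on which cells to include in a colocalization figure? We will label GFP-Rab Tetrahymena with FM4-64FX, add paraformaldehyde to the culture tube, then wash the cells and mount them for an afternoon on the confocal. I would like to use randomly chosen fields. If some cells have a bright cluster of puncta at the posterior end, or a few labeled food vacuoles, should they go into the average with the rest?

Yes, they should. The time to worry about misleading dye-filled compartments is when Tetrahymena sit alive in polymer under a coverslip. There they can acquire apparent multivesicular phagosomes that might be mistaken for endosomes, which makes early imaging and a record of slide age worthwhile. You are fixing in the culture tube, so your cells cannot develop these during the afternoon. Posterior endosome clusters and food vacuoles are normal features, and excluding their owners would discard real biology. Keep your random fields and include those cells in the average.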